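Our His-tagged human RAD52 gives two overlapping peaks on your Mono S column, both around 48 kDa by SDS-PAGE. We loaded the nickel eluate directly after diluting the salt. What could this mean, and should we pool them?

Don't pool them yet. My best bet is open and closed RAD52 rings, which look identical on SDS-PAGE. Open rings elute first, and tend to bind ssDNA more tightly and anneal better. Not every lab sees both forms, so confirm this in your prep. Rings also associate into larger clusters, especially at low salt, and these can elute differently. The next candidate is bound bacterial nucleic acid, which readily survives nickel purification and masks positive charge, usually giving an earlier peak. Last is slight clipping of the flexible C terminus, where losing a few basic residues would shift elution with little change on a gel.

Start by measuring A260/280 on the outer flank of each peak. Clean protein should be near 0.6, and a ratio above about 0.8 points to nucleic acid. Then rerun a little of each flank separately on Mono S. If each gives both peaks again, the forms interconvert. If you get one common peak, the original loading was probably responsible. If they keep their positions, compare them by gel filtration in 300 to 500 mM KCl for clustering, and by intact mass for clipping or modification. Neither reliably distinguishes open from closed rings, so get electron microscopy class averages too.

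For a clustering or loading problem, load less, dilute just before loading to no lower than about 150 mM salt, and spin or filter the sample. For nucleic acid, treat the lysate with Benzonase and magnesium, wash the nickel resin with 1 M NaCl, and add a heparin step. For clipping, work cold with protease inhibitors and get through both columns in one day. A shallower gradient, over 20 to 30 column volumes with small fractions, should improve the separation. For ring forms, use 0.2 to 0.6 M NaCl in 25 mM HEPES pH 7.0 with reductant, holding the salt for five column volumes where the first peak elutes.

Pool them only if both have clean ratios, the same size and ring form, and comparable ssDNA binding at matched concentrations. Otherwise, keep the full-length, nucleic acid-free material that runs clear of the void volume, with each form separate. If you need protein right away, use the outer half of the peak with the lower ratio (the first, if both are clean) and leave out the overlap. Freeze the remaining fractions separately, since you can always combine them later.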